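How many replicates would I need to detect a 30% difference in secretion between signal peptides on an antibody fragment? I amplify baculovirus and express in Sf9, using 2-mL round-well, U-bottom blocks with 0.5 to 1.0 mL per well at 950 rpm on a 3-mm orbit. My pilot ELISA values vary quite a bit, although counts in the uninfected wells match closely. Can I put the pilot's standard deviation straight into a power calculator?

Scatter like this can arise when infection enlarges Sf9 and they sink at a speed that keeps healthy cells suspended. Your standard deviation may largely measure that settling.

Redo both amplification and expression at 1,200 rpm, which Hi5 would also need in this setup. That figure has only one laboratory behind it, so verify it on swollen cells. Immediately after stopping, there should be no sediment, and resuspending should not raise the count near the surface. Then calculate your replicate number from the new pilot's standard deviation.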